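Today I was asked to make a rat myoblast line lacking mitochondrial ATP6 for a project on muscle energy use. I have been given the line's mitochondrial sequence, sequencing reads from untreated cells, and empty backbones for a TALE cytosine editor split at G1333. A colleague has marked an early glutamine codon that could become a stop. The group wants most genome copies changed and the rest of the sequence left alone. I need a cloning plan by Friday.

The decision that matters most is which TALE gets which deaminase half. I could assign them at random, but their arrangement influences which strand is edited, and I might end up discarding a perfectly good site.

I start with the strand. A glutamine stop requires editing the coding strand, which for ATP6 is the light strand. I check that the cytosine follows a thymine. Then I design two TALEs on each side, leaving spacers of 14–20 base pairs with the target near the middle and few other editable cytosines.

G1333-C goes on the TALE recognizing the strand opposite my cytosine, so my heavy-strand TALEs get G1333-C and my light-strand TALEs get G1333-N. Each monomer will run from the mitochondrial targeting signal through the TALE and deaminase half to the uracil glycosylase inhibitor.

This rule rests on one mouse cell line, with little evidence for light-strand targets, so I will build the reciprocal too and sequence sorted rat cells after a week. In the better orientation, I will compare all four TALE pairings by sequencing the whole mitochondrial genome, penalizing off-target sites above 5% heteroplasmy. A good pair might edit about half the copies in one round, so I should allow roughly four rounds to approach homoplasmy.

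My most active pair may well be my least precise. I will take the mean cytosine-to-thymine frequency at non-target positions and divide it by the same mean in untreated cells. If the ratio is well above one, I will lower expression by placing a hammerhead ribozyme between the stop codon and polyadenylation signal, joining the monomers with T2A, or doing both. Together these can bring stray editing to about background, although I must remeasure the intended edit because it may fall too. If both halves share a plasmid, I may need bacteria expressing the inhibitor DddIA to clone it.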